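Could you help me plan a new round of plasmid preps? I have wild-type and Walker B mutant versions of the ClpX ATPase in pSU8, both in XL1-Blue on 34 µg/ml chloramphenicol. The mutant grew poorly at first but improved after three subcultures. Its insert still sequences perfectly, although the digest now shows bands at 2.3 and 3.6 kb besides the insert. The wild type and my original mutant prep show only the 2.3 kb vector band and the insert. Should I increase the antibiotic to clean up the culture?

Lower the chloramphenicol to about 10 µg/ml and retransform your original mutant prep, using that dose in both plates and broth. Plate untransformed cells alongside, and go higher only as needed to suppress them.

XL1-Blue carries IS10 as part of Tn10. With a burdensome insert, routine selection can favour plasmids that acquire this 1.3 kb element just ahead of cat, probably because it boosts resistance. Your two bands fit a mixture of original and enlarged backbones, and more antibiotic would be expected to favour the larger one.

1. Amplify across the cat promoter in the current prep and sequence the longer product. IS10 flanked by a 9 bp duplication confirms what your insert reads could not see.
2. Screen new clones with enzymes that release the insert without cutting IS10. Keep those with an intact insert and only the 2.3 kb backbone.
3. Freeze stocks promptly and avoid serial subculture.

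Your wild type cannot vouch for the mutant, since one substitution can change susceptibility. Support for the exact dose is limited, so keep comparing each prep with your original DNA.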